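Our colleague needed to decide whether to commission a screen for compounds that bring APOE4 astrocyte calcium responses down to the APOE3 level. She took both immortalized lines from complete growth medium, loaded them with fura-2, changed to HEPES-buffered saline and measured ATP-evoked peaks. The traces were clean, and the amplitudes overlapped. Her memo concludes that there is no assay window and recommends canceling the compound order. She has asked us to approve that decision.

An ATP-evoked peak combines calcium released from the endoplasmic reticulum with calcium entering the cell, and in APOE3 astrocytes both can increase within minutes of losing serum. APOE4 peaks stay about where they were. Her buffer change may thus have raised the screen's reference level until it met the signal she hopes to lower. With serum present, the window could be two- to threefold.

We should defer the cancellation until she remeasures it. She should wash, rest the cells for 20-30 minutes, and record in medium containing 10% fetal bovine serum, using that medium for the 100 µM ATP as well. Separate wells should undergo five minutes of withdrawal, with or without five minutes of serum restoration. Three passages and a second serum lot are warranted, since the effect is known from only one pair of lines.

If a gap appears in serum and closes reversibly without it, she should judge feasibility from the serum values and run any screen in serum. If the peaks still overlap and the dye is unsaturated, canceling a screen based on amplitude is reasonable.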